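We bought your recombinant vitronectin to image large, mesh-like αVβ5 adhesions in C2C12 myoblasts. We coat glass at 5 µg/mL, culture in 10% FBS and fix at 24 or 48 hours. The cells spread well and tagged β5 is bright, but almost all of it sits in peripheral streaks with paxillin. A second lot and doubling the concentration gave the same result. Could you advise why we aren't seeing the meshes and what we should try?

Most likely, 48 hours is too early on vitronectin. C2C12 cells first put β5 into focal adhesions on this coating, and large meshes can take around ten days. Two lots at two concentrations make faulty or insufficient vitronectin unlikely.

We suggest fibrillar collagen I, which can give meshes in one to three days in 10% FBS. On ice, mix eight volumes of rat-tail collagen I (3 to 4 mg/mL), one of 10× DMEM and one of 260 mM sodium bicarbonate with 200 mM HEPES, checking for pH 7.4. Spread very thinly on cold glass, polymerize for 30 minutes at 37°C in 5% CO₂ and keep wet. Dilute acidic coatings may not work. The mechanism and exact time saving are uncertain, so compare with vitronectin at 24, 48 and 72 hours.

If streaks still dominate, try the following.

1. Test contractility. Treat a 24-hour culture with 10 µM Y-27632 or 20 µM blebbistatin for one to two hours, alongside a vehicle control. Paxillin streaks should shrink, and β5 patches growing without paxillin would implicate tension. Y-27632 is better for live imaging because blebbistatin is phototoxic in blue light.

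2. Reduce the serum, which stimulates contractility and supplies fibronectin. Once cells have attached, switch to 1 to 2% FBS overnight. Keep them subconfluent, since low serum also promotes differentiation.

3. Check for secreted fibronectin, whose engagement of α5β1 can suppress meshes. If staining shows abundant fibrils beneath mesh-free cells, seed more sparsely.

4. Check the cells and construct. Compare your line with early-passage parental cells stained for αV and stonin1, since good antibodies against mouse β5 are scarce, and examine dim expressers too. Meshes only in the parental cells would implicate the tag, expression level or clone.

You can run the first three comparisons in one multiwell glass-bottom plate. Use TIRF if available and inspect the central underside of the cell, because an exposure set for bright streaks can hide dimmer meshes. Look for β5 networks with stonin1 and little paxillin. AP2 and clathrin mark only scattered patches along them.

If meshes remain absent, U2OS cells grown for three days make a useful positive control. Differentiating C2C12 in 2% horse serum for four to six days also favours large clathrin plaques, provided plaques in myotubes suit your question.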